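A veterinary serologist would naturally assume that one swine fever strain can represent its species in an antibody panel. My reading says otherwise. Sheep infected with a related virus can neutralize genotype 2 well and genotype 1 poorly, possibly through surface differences, and get mistyped when only genotype 1 is offered. Testing more sheep won't repair a test that covers too few variants.

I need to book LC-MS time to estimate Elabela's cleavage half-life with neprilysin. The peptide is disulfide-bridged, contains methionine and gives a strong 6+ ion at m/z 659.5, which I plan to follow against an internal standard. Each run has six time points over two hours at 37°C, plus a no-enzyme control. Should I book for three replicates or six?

I've also picked a single representative, and every replicate will share its blind spot. My ion corresponds to genotype 1, and the oxidized masses to the strains left off the panel. Since close to half of the Elabela can be oxidized by two hours, six runs might agree beautifully on the half-life of a peptide that was never cut. Extra no-enzyme controls won't reliably help, because oxidation may depend on the enzyme preparation.

I'll book three initially, beginning with full scans of the earliest and latest aliquots. Oxidized full-length peptide belongs in the uncleaved total, so I'll record 662.1, 664.8 and any other such ions throughout, and add their areas to the parent's. Scatter in that normalized sum will decide further replication, and I'll fit a half-life only if the sum falls.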